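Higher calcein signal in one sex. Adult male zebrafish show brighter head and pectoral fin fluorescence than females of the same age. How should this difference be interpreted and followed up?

I would first suspect breeding tubercles, and hold off on concluding that males form more bone. These are keratinized skin spikes whose dead cap cells have leaky membranes and take up calcein. Only males carry them on the pectoral fin rays, which fits your pattern. Both sexes can have them on the lower jaw, so check how much of the head difference they explain.

A real skeletal difference is the next possibility, since male pectoral rays can be more robust. However, calcein brightness reflects accessible mineral surface as well as new deposition, so it isn't a direct measure of growth or density. Body size and overlying tissue also matter, because age-matched females are often larger, and thicker tissue or pigment dims the signal.

The quickest check is to image unstained fish of both sexes at identical settings, then examine stained fish at high magnification alongside brightfield. Signal in unstained males indicates autofluorescence. Rows or clusters of small surface cones indicate tubercles, and a confocal stack will show whether the fluorescence lies above the bone or within it. Reimaging after a day or two in clean water removes loosely held dye, but signal that stays could still be in the caps. Record spawning too, since jaw tubercles often shed their caps afterward, losing their signal within a day and staining again only after one to two weeks.

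If the signal is in bone, compare roughly eight to ten fish per sex from several tanks, stained in the same bath and matched or adjusted for standard length. Measure background-subtracted intensity in defined regions free of tubercles, stained or not, or mask the skin in confocal stacks, since subtraction alone won't remove their signal. Include caudal rays or scales to see whether the effect is local. To test deposition rate, give calcein followed by alizarin red two to four weeks later and measure the distance between the labels, in sections if needed. Micro-CT is the better choice if the question is bone thickness or density.

Whatever the cause, balance the sexes across your experimental groups and include sex in the analysis, so that an uneven ratio doesn't masquerade as a treatment effect.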